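PCR on nasal swabs is meant to find sheep carrying a respiratory mycoplasma. Yet undiluted DNA extracts can miss carriers that a tenfold dilution reveals, because something in them, possibly abundant background DNA, inhibits amplification. In general, a test can be silenced by material that survives preparation alongside its target.

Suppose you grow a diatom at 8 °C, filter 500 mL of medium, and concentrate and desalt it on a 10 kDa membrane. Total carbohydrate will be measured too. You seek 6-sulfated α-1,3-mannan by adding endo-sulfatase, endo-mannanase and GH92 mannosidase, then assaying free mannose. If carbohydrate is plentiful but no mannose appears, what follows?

Here too, the target reaches the enzymes in company.

| Part | Sheep test | Diatom test |
|---|---|---|
| Reaction | PCR | Digestion |
| Suspected inhibitor | Background DNA | Other sulfated glycans |
| False conclusion | Not a carrier | No secretion in the cold |
| Remedy | Dilution | Anion exchange |

The remedies differ because dilution has no demonstrated benefit for this digest. Sound enzymes can do nothing at all in exudate until the mannan is enriched chromatographically, so your result would be **inconclusive**, however plentiful the carbohydrate.

**Purify.** Try a 1.35 M NaCl wash and a 2.5 M elution, then desalt.

**Fix the readout.** These enzymes give mostly mannose-6-sulfate, so add an exo-acting sulfatase before measuring mannose.

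**Validate.** Spike pure mannan into purified sample and into buffer. Write "not detected" only if the signal gains match.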